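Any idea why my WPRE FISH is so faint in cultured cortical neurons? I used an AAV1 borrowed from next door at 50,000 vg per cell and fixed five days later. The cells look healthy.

My first suspicion is that the borrowed virus isn't making much of the RNA your probe recognizes, so ask next door for the exact map. It may have a shortened element such as WPRE3, which binds only part of a full-length probe set, or no WPRE at all. Check also that the promoter is active in cortical neurons and whether expression needs Cre or a tet driver. A mismatch means changing the virus or probing for its transgene.

If the construct is suitable, timing is next. Five days is early for single-stranded AAV, particularly with a synapsin or CaMKII promoter in young cultures. I'd infect at around 4 to 7 days in vitro and fix 10 to 14 days later. Your dose is normally adequate for AAV1, although an old or repeatedly thawed aliquot may deliver less than its label suggests, so ask for a fresh one.

The other candidate is the FISH itself, and the quickest test is a housekeeping probe such as Ppib on a spare coverslip. If that's faint too, use fresh 4% PFA for 15 to 30 minutes at room temperature, keep solutions RNase-free, and adjust the permeabilization or protease step. If it's bright, look at the vector's reporter, if it has one, in cells that haven't been through FISH. A strong reporter with faint WPRE points to the probe, so check its age, orientation and detection channel. If both are weak, expression is low.

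For the next round, try 50,000 and 150,000 vg per cell, fixed at five and twelve days, with an uninfected coverslip and ideally a WPRE virus known to work. The uninfected cells will tell you whether the faint signal is real at all. Look at where it sits, too: good expression of a coding transcript fills the cytoplasm with spots, while a few nuclear dots may just be vector genomes. If yours is an empty vector with no open reading frame, it may give only faint puncta despite good delivery, probably because its RNA stays nuclear or decays faster. That's uncertain in culture, so count the cells with puncta before raising the dose.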